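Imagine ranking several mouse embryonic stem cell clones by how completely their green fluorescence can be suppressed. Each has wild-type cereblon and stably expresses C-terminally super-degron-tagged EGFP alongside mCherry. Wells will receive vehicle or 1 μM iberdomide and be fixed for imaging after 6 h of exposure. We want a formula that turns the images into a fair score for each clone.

The standard approach is to give a high dose and divide treated signal by control signal, and its weakness appears when cells are then expected to recover. Once 0.1 or 1 μM iberdomide is washed out, tagged EGFP goes up at 3 h and back down at 6 h, which is why recovery experiments call for about 10 nM. These wells are fixed as exposure ends, so the standard approach holds.

To derive the score, note that measured green intensity G consists of background B plus a term proportional to the amount of EGFP, P. Thus G = B + aP, where a depends on the optics and sample preparation.

Subtracting background leaves aP. If treated and vehicle wells are fixed and imaged alike, a cancels on division, and the remaining fraction is:

R = (G_drug − B) / (G_vehicle − B).

Using each clone's own vehicle wells also accounts for differences in starting brightness. Every term describes the cells at fixation, and none depends on what they would have done in fresh medium.

The procedure follows from this:

1. Plate replicate wells of each clone, with nonfluorescent parental cells to provide B.
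2. Add 1 μM iberdomide or matched vehicle for 6 h.
3. Fix all wells together and image them with the same nonsaturating settings.
4. Measure green and red intensity per cell separately, checking that mCherry is comparable between treatments.
5. Calculate R for each clone, along with its variation between replicates.

At this dose, R should be around 0.05–0.10. Dropping to 10 nM would leave about 0.10–0.15, sacrificing some depth to protect a recovery that the experiment never uses. Keep 1 μM and rank the clones from lowest R to highest.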